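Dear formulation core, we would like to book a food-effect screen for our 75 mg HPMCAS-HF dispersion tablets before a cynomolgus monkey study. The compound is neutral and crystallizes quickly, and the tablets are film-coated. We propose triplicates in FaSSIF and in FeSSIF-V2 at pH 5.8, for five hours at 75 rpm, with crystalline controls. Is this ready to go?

Nearly, but one stock recipe is representing a whole range of conditions. Materials differ in where they work best, so a single recipe can misrank them. The repair enzyme APE1 offers a reminder: certain DNA lesions appear uncuttable in its standard buffer, yet are cut in another.

Your compound is neutral, but your polymer responds to pH, and fed monkeys reportedly have intestinal values of about 5–6. At 5.8 you are likely to see its better side, and might wrongly declare food harmless.

HPMCAS-HF dispersions can pass at 5.8 and still fall to crystalline solubility at 5.0–5.5, probably because drug crystallizes in the wet, undissolved matrix. Please add FeSSIF-V2 at pH 5.0, 5.5 and 6.0, otherwise unchanged, and send enough tablets to load twice crystalline solubility or more. We will check the residues by powder diffraction. If supersaturation disappears at the low end and crystals appear, be prepared for lower, much later fed exposure, and sample your monkeys to 48 hours, including points between 8 and 24.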